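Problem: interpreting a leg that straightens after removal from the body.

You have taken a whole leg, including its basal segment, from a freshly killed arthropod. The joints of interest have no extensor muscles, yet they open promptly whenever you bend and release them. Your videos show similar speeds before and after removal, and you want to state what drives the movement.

Calling this elastic recoil could credit a spring with work done by fluid. A narrow coxa (basal segment) can retain hemolymph, so bending builds pressure that reopens the joints.

Remove the coxa and repeat comparable bends under saline. Abrupt slowing points to local pressure. Next, isolate one joint by cutting both neighboring segments at mid-length, leaving the ends open. Fast extension now supports elasticity, especially if cutting the ventral membrane abolishes it.

Evidence for this effect is limited, so check each species. Whole legs establish only that trunk pressure is unnecessary.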